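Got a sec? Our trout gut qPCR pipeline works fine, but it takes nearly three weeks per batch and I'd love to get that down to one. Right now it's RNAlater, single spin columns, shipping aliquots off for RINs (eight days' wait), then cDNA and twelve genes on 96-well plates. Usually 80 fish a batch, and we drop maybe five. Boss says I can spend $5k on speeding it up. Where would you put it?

I'd put it into plate-based extraction and faster qPCR setup, and stop waiting for RINs, which saves eight days for free. Carrying five bad samples forward costs little.

Check integrity the same day on a 1% agarose gel containing 1% household bleach, and back that up with a 3':5' qPCR assay on one reference transcript, using oligo(dT) cDNA. Allow $500, and set cutoffs using stored samples with known RINs, including rejects. Ship aliquots in parallel for the first batch or two to confirm that you'd drop the same fish.

Spend about $1,500 on 96-well extraction kits with DNase, and $1,000 on a vacuum manifold if your centrifuge can't handle them. Keep tissue to about 10 mg, free of gut contents, to avoid clogging, and compare a dozen samples against your columns first.

Put the remaining $2,000 toward an electronic multichannel and time on a 384-well machine. Twelve genes in duplicate take about six plates, versus 24 now. If there's none nearby, fast cycling at eight plates a day will do.

That gives you two days for extraction, gels and cDNA, and three for qPCR. A new TapeStation is well over budget, and I'd skip Qubit IQ, which can miss degradation that RIN catches.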